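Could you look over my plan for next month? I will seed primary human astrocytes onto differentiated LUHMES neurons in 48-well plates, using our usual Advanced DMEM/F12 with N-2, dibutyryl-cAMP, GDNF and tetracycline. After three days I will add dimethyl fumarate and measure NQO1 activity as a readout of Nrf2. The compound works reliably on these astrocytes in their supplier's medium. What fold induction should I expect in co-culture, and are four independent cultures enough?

Expect about 1-fold over vehicle, or slightly less. Neuronal medium based on Advanced DMEM/F12 can push astrocytic Nrf2 to an apparent ceiling, leaving a Keap1-directed drug nothing to add. Your vehicle wells would be induced too, so normalizing to them would hide the cause. No number of cultures fixes that. Test the medium first.

1. Plate astrocytes alone at the co-culture density. Keep them for your planned three days in maintenance medium, your LUHMES medium or Neurobasal with B-27.
2. Give each group vehicle or 40 µM dimethyl fumarate for about 30 hours. Measure NQO1 activity, diluting the strongest lysates to confirm that the assay is linear.
3. Calculate the baseline shift, B = vehicle in test medium / vehicle in maintenance medium. Within each medium, calculate induction, F = treated / vehicle. High B with F near 1 suggests saturation.
4. Confirm that Nrf2 siRNA removes any baseline rise and non-targeting siRNA does not, since other regulators also control NQO1.
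5. If the response is saturated, replace the basal medium before removing supplements. The rise occurs without dibutyryl-cAMP, GDNF or neurons, and the responsible ingredient is unknown.
6. Take a medium with B near 1 and preserved F into co-culture. Check that the LUHMES cells differentiate and the drug still induces NQO1. Use that effect and its variance to decide whether four cultures are enough.

Neurobasal with B-27 is the best first candidate, although its support comes only from astrocytes alone in a formulation with 20 mM added KCl. Standard DMEM/F12 with N-2 is a fallback that appears to leave the baseline low, but its drug responsiveness is uncertain. The evidence overall is limited to NQO1 activity in one supplier's astrocytes, so let your own pilot decide.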